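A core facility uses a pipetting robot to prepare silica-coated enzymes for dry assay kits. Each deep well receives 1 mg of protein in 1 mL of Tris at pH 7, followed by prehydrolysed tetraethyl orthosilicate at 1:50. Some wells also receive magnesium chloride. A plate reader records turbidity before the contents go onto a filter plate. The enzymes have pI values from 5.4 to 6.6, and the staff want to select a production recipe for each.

Turbidity comes from particles scattering light, whether or not they contain protein. Magnesium can therefore cloud a well while leaving most enzyme uncaptured.

A useful measure follows from conservation of mass. Input protein M ends up in the pellet P, supernatant S or wash W. Thus M = P + S + W, and capture is P/M = 1 − (S + W)/M.

Next consider what makes P large. Silica is anionic, and these enzymes lack net positive charge at pH 7. This probably explains why such proteins can give essentially no filterable solid in Tris, even with a basic domain attached. Replacing Tris with 50 mM glycine at pH 7.4, without additives, can bring capture close to one. That choice is empirical and thinly supported, so test it for each enzyme.

Run glycine, Tris, and Tris with 20 mM calcium chloride beside protein-free wells, checking for pH drift. After one hour, transfer to tubes, spin at 14,500 × g and wash with water. Obtain S and W as blank-corrected concentration times volume. Choose the highest capture, and assay the plate filtrate to confirm retention.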